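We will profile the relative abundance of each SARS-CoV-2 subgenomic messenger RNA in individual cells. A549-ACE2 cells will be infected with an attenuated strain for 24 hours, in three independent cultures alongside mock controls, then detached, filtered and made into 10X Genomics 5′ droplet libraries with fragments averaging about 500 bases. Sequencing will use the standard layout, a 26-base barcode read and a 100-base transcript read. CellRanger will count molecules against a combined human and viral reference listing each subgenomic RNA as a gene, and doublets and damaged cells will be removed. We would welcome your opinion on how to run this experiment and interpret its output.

The deciding question is which part of each molecule gets sequenced. Coronavirus subgenomic RNAs share a leader of roughly 70 bases and form a nested set with a common 3′ end. Each body also occurs in the genome and in every longer subgenomic RNA, so the identifying feature is the leader-body junction.

The 5′ chemistry retains that junction next to the barcode, but the 26-base read stops before reaching it. The 100-base transcript read starts at the opposite, fragmented end. In a 500-base fragment it covers roughly transcript positions 350 to 450, or 250 to 350 if that size includes adapters. Only unusually short inserts, containing under about 150 transcript bases, would give a read spanning the junction.

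Most viral reads will therefore match several reference entries, and CellRanger will discard them as ambiguous. This loss will be large and unequal because the transcripts overlap to different extents. Trimming the annotations to separate open reading frames would restore counts, but reads from short transcripts could then be assigned to downstream genes. Cell filtering cannot repair either problem.

As planned, the output will not reliably measure relative subgenomic RNA abundance. The libraries can stay the same, but read 1 should be extended to about 150 to 160 bases. Removing the 26 barcode and molecular identifier bases and 13 template-switch bases leaves roughly 110 to 120, enough to cross the junction. Molecules should then be counted by junction, with leader continuing into ORF1a scored as genomic RNA, and proportions reported for cells with sufficient junction counts above ambient background.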